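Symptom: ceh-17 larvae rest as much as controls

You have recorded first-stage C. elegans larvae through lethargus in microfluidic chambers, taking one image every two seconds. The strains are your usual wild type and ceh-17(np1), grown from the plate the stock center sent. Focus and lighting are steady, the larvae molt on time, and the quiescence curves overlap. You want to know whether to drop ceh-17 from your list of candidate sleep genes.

**Cause.** Overlapping curves arise when another variant in a strain offsets the mutation being studied. This stock harbors fln-2(ot611), and its sleep loss emerges after outcrossing. Extra replicates would only measure the masked phenotype more precisely.

**Check your existing movies.** Count still runs longer than six seconds as sleep bouts and the remainder as motion bouts. Model sleep duration using preceding motion duration, genotype and their interaction, with animal as a random effect. Look for a weakened tendency to sleep longer after prolonged movement. Both stock and outcrossed ceh-17 animals have this defect.

**Remedy.** Sequence the ot611 site in every strain, including controls and mating males. Backcross to confirmed wild type and select np1 homozygotes lacking ot611. Record them alongside the stock and wild type. A deficit confined to the outcrossed line points to a background modifier. Crossing removes other variants too, so fln-2 remains a candidate until you reintroduce ot611 alone.

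**In the meantime.** Keep the gene on your list, and report only that this strain had similar total quiescence.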